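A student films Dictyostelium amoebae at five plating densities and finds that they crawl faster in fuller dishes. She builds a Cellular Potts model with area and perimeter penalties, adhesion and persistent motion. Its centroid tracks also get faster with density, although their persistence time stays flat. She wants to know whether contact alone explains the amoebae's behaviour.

Check that the simulated amoebae stay whole before interpreting their speed.

**1. Why might the match mislead?**
Size penalties do not keep pixels connected. Propelled cells can fragment and pass through neighbours, inflating speed in crowds. Flat persistence adds to the suspicion.

**2. What should she do?**
She should count connected components per cell, allowing for periodic boundaries, then repeat all five densities with only a connectivity constraint added.

**3. How should she read the outcome?**
If lone cells still crawl realistically but the speed-up vanishes with fragmentation, she should treat it as an artefact.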